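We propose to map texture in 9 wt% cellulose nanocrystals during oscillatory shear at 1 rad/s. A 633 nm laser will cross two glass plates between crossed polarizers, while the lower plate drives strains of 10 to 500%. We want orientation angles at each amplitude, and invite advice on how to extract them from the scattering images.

Raising the amplitude changes two things together: the deformation of the material, and the stretch of window that passes through the beam. Whenever a setting alters both specimen and apparatus, an instrumental signal can form a convincing trend.

Wider swings here may bring in glass that casts narrow streaks at 90° and 270° to flow, which crossed polarizers do not necessarily remove. An automatic fit would report strain-induced alignment, and might overlook real lobes.

The method should therefore start with sample-free images at several lower-plate angles spanning the largest swing, all at the measurement's optical settings. One clean image is insufficient. Clean and remeasure if streaks appear, then exclude persistent artifacts with a mask drawn from the blanks and fixed across amplitudes. Only then plot intensity against azimuth in a fixed q band, reporting angles where all lobes are reproducible and opposite peaks lie about 180° apart.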